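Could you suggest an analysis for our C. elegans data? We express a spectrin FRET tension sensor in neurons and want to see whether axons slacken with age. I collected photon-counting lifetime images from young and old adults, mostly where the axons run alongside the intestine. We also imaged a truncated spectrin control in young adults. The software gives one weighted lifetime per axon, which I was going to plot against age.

Those axons lie beside the intestine, whose autofluorescence increases with age. Any fast emission reaching your masks will lower a weighted lifetime and imitate slackening.

An axon seldom provides enough photons to separate two free lifetimes, so estimate the fast one from each complete field. Use a biexponential Poisson likelihood fit with the instrument response, provided the data support both terms. Lock that lifetime and response, then refit each axon for two amplitudes and the slow lifetime. Plot only the latter. Cut every tail by the same automatic fit-quality rule, because late background inflates lifetimes.

Next, image the truncated strain at both ages and matching positions. It should localise like the sensor and remain steady, whereas a shared decline suggests an artefact. Compare their means too. Truncations generally read shorter, but limited evidence from two nuclear envelope sensors in mouse embryos shows that they can read longer, which does not establish compression.

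Finally, confirm that donor-only worms read longest and that relaxing or stretching the axons changes the intact sensor's reading. Then compare ages within that sensor, using worms as replicates.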